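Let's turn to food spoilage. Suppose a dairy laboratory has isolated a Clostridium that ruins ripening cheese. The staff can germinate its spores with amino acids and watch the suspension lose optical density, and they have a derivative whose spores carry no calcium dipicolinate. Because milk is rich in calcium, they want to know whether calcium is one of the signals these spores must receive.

Most of you would chelate the control wells. But C. difficile appears to need low-micromolar calcium, probably as a cofactor, well below signaling levels, and chelation removes both roles. Whether this isolate behaves similarly needs checking.

So compare untreated buffer against millimolar calcium. Germination without the addition makes the signal dispensable. Next, titrate EGTA separately from zero to 50 µM. At the lowest dose that mostly prevents germination, run no addition, chelator, equimolar calcium, and both. If calcium restores some germination without stimulating by itself, you have evidence for a trace requirement.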